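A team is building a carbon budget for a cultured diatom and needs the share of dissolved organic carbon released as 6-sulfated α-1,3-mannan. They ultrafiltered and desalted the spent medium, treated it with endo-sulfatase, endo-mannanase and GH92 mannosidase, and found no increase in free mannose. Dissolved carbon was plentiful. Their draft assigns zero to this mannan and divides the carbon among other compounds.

Leave that budget term open and remeasure after anion exchange.

1. Why is zero unjustified? Active enzymes can fail completely in desalted exudate, making this result inconclusive.

2. What should the repeat involve? Start with a 1.35 M NaCl wash and 2.5 M elution, desalt, and digest. Add an exo-acting sulfatase, since the product is otherwise mostly mannose-6-sulfate. Verify negatives with a mannan spike.

3. How is the share calculated? Divide eluate mannan mass by fractional column recovery and culture volume, convert to carbon, and divide by the dissolved organic carbon concentration.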